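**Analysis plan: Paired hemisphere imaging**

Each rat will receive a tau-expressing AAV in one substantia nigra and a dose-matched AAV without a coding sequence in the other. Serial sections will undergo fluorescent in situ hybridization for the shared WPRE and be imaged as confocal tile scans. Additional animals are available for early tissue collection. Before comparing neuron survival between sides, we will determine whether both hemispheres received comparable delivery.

We predict dimmer, punctate fluorescence on the null side and filled cells on the tau side, probably reflecting RNA handling. Neither neuron loss nor extra null vector can be assumed to close that gap, and pairing does not remove it. Left-to-right intensity ratios could therefore falsely indicate underdosing.

We will instead compare coverage, defined as the nigral territory containing labeled cells, including those with single puncta, divided by nigral area. Vector DNA will be quantified before degeneration. Because supporting evidence is sparse, pilot images will be checked for both patterns.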